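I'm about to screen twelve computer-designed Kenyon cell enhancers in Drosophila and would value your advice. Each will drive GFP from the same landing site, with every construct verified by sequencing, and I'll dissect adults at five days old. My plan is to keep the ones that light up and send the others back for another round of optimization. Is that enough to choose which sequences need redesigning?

First co-stain each dark line for Dachshund, alongside a working line and the landing-site stock. Dark lines can lack this Kenyon cell marker even with correct constructs, so GFP alone cannot show that your enhancer had normal cells to work in.

If the Kenyon cells and their marker look normal, call the enhancer inactive at five days and redesign it. If Dachshund is missing throughout the brain, repeat the stain. If other neurons stain but the Kenyon cell region lacks both signals, mark the line inconclusive, postpone its redesign and try an independent transformant.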